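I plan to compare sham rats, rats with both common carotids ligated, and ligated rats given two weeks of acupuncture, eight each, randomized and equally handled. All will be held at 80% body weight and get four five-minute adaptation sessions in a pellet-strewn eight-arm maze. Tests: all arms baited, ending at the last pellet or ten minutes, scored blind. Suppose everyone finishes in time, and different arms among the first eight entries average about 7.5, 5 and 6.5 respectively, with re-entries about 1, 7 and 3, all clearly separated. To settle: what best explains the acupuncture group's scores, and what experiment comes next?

It helps to start from chance. A rat choosing at random would visit about 5.3 different arms in eight entries, so your ligated rats are near chance on that measure, the shams are near ceiling, and acupuncture recovers about 60% of the gap.

Surgery or needling could alter appetite, but that would have to change which arms the rats choose. All are held at 80% weight, adapted to the pellets and collecting every one in time. A less hungry rat would mainly slow down or stop, whereas your ligated rats keep working through seven extra entries. Motivation is therefore an unlikely explanation.

With all arms baited and no pause between choices, a rat can also score well by always turning into the next arm. To explain your result, acupuncture would have to selectively promote that habit. This is possible, but consistent chaining would give nearly perfect scores, and partial chaining would be evident in the turn angles of your recorded entries.

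Bilateral carotid ligation can also damage the retina and optic nerve, so some of the deficit may reflect poor use of room cues. That could be substantial, depending on strain, but both ligated groups share the injury. It would explain the treatment difference only if acupuncture preserved vision, which is less likely but easily checked.

The best reading is that acupuncture partly relieves the spatial working memory impairment caused by hypoperfusion. Next, I would repeat the comparison with an added ligated group needled at non-acupoints, using doors to confine rats briefly between choices and a variable delay after the fourth choice. Include a visually cued control task. A benefit that survives confinement, with comparable cued performance, would confirm the memory reading, and the needling control would show whether the points matter. Hippocampal CA1 and white matter histology from those rats would begin to address the mechanism.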